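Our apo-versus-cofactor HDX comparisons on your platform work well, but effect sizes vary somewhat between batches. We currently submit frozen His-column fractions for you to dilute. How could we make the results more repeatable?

My best bet is variable carryover from the His column. Each fraction contains different amounts of imidazole and leached nickel, which can alter cofactor binding or labeling pH even after dilution. Even equal carryover in apo and cofactor samples need not cancel, because imidazole may affect only one state.

- Before freezing, run every batch through size exclusion into one buffer, such as 20 mM HEPES, 150 mM NaCl, pH 7.5. A desalting column is quicker but leaves aggregates.
- Submit single-use aliquots at a fixed concentration, with matching buffer.
- Check for copurified cofactor by absorbance or native MS, since partly occupied apo protein shrinks the difference.
- Use fresh, pH-adjusted cofactor at a concentration giving at least 95% occupancy during labeling.

To confirm, compare two existing batches before and after desalting in one session, each with and without cofactor. Keep one batch as a reference for future runs to reveal instrument drift.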